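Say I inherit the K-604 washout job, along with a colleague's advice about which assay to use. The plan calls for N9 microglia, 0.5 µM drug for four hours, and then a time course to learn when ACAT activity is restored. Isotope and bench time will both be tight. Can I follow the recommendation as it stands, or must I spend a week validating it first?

The advice is to measure lysates in mixed micelles with excess cholesterol, and yes, I can rely on it. These are exactly the cells, compound and dose for which it is established. Live N9 cells released from K-604 esterify oleate much faster than controls, so pulsing them would answer the wrong question. Reconstituted enzyme starts out inhibited, even after detergent and dilution, and is back to normal after around an hour of washout. The rebound's cause remains unproven, but my measurement doesn't depend on it.

With another compound or cell type, I would first confirm that unwashed cells give an inhibited lysate. Here I need no pilot, and the unwashed sample is simply my starting point.

I'll wash both groups identically and take further harvests at 30, 60 and 120 minutes. For each, I'll put 10 µL of CHAPS lysate into 100 µL of phosphatidylcholine, cholesterol and taurocholate micelles, then incubate with radiolabeled oleoyl-CoA (37°C, ten minutes). After extraction and TLC, I'll normalize cholesteryl ester counts to protein and that harvest's vehicle. I'm going straight to the full experiment.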